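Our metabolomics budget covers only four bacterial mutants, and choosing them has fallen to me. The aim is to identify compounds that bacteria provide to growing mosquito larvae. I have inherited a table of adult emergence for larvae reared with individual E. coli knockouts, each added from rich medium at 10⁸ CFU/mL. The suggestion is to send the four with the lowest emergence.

Larvae eat their inoculum. At this density, nutrients carried in from rich medium can probably stand in for a missing pathway, so my best candidates may rank alongside wild type. Rechecking only the bottom four would never recover them. Before spending anything, I will rescreen the whole panel from roughly 10³ CFU/mL, once wild type proves reliable there. I will favor mutants that impair development despite normal counts in the water and in washed larvae, and use 10⁸ only to ask whether extra biomass rescues them.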